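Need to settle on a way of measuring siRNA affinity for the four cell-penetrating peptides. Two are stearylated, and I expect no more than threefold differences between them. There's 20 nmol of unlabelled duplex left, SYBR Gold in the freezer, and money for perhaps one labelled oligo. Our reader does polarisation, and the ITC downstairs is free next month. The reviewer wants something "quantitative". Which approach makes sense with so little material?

Fluorescence polarisation is the best fit, so I'd spend the money on a fluorescein-labelled version of the duplex. At 10 nM in 100 µL, four 12-point titrations in duplicate on three days use about 0.3 nmol, and should resolve twofold to threefold differences.

I'd run twofold peptide dilutions from about 5 µM in HEPES-buffered saline, in black non-binding plates, reading at 485/530 nm after 30 minutes. Total intensity needs checking too, since quenching distorts the curves. Several peptides bind each duplex and the stearylated pair may self-associate, so I'd report half-maximal concentrations and Hill slopes with confidence intervals, as apparent affinities.

The pilot that matters is running 5 and 20 nM duplex side by side. If the midpoint scales with RNA concentration, it reflects stoichiometry, and all four could look alike. Less RNA or more salt should fix that.

SYBR Gold exclusion makes a good label-free cross-check for another 1 to 2 nmol, and is the fallback if aggregation spoils polarisation, although it gives only relative values.

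I'd skip ITC. Even a small cell takes roughly 3 nmol per run, leaving too little for replicates, and heat from aggregation and micelle dissociation would complicate the fits.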